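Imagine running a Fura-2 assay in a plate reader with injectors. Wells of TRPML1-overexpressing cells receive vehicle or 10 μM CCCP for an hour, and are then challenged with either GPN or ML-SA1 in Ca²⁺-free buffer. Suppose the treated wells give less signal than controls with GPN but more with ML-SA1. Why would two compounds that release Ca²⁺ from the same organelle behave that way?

This is the established outcome of that treatment, and we can see how it is possible by considering what makes each signal.

Let S be releasable lysosomal Ca²⁺. GPN bypasses TRPML1, so its signal roughly follows S. Agonist-driven release also depends on channel number, N, and open probability, P. Schematically:

ML-SA1 release rate ∝ N × P × S.

The cytosolic peak reflects that release minus clearance. When N, P and clearance stay constant, both signals follow S. If P rises enough, the agonist peak grows even as S declines, so the peak cannot be solved for S.

CCCP does increase basal TRPML1 current in these cells through reactive oxygen species. Higher P is therefore the probable explanation, with lost mitochondrial uptake a possible contributor. The smaller GPN signal might come from channel leak or from something independent, such as ATP loss, and these traces cannot distinguish them.

Keep each probe in its own sister wells, include 1 mM EGTA in the buffer, and report each response against vehicle as a separate quantity.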